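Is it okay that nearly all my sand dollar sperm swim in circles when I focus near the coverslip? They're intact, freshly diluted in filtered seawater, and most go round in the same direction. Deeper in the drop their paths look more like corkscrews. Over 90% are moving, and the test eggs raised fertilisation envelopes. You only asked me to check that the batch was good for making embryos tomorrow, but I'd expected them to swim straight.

Yes, that's completely normal, and the batch sounds good. Over 90% motility and eggs raising fertilisation envelopes are just what you want to see.

The flagellum bends slightly more to one side than the other, so the sperm follows a curved path. In open water, a small twist in the beat draws that curve out into a corkscrew. Near glass, the sperm tend to stay against the surface and the path flattens into a circle. They share the same handedness, which is why most go round the same way.

For tomorrow, keep the sperm undiluted in a capped tube at 4 °C, away from anywhere in the fridge that freezes. Discard today's dilution, since sperm run down quickly once they're in seawater. If you still have the test eggs, have a look about two hours after fertilisation, as even cleavage is a nice extra confirmation.

In the morning, use freshly shed eggs and dilute the sperm just before you need them. About 10 µl in 10 ml of seawater is a reasonable start, adding roughly 1 ml of that per 100 ml of egg suspension. Try a small portion first and look for envelopes on at least 90% within a few minutes. If there are fewer, add a little more sperm, but go gradually because excess can cause polyspermy. If that doesn't help, try another female's eggs, then fresh sperm.

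Once the fertilised eggs have settled, replace the water to remove spare sperm and leave them in no more than a single layer, at about the adults' tank temperature.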